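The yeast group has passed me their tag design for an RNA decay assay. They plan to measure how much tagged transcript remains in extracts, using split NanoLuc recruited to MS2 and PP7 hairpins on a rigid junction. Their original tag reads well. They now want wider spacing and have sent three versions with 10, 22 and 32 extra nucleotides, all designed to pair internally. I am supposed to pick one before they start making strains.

A quick calculation would approve all three, and two of them could be dark. Multiplying the nucleotides by 33 degrees gives approximately one, two and three turns. But that twist belongs to a base pair, and each pair here uses two of the added nucleotides. In a decay assay, a dark tag could pass for a vanished transcript.

So I start by folding the complete tags and counting pairs beyond the original. If I get 5, 11 and 16, the rotations are about 165, 363 and 528 degrees. At 0.28 nm per pair, the added distances are 1.4, 3.1 and 4.5 nm.

Orientation takes priority over distance. The 10 makes about half a turn and the 32 about one and a half, leaving the luciferase pieces facing apart in both. My pick is the 22, which should be weaker than the original but still give light.

I cannot promise that, because the conversion is an inference from one scaffold family and junctions distort the geometry. Before any strains are made, I will transcribe a series from 0 to 32 extra nucleotides and find where signal bottoms out and returns. A return would be hard to explain by distance. I will also check whether the dark RNAs misfold.

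Both hairpin orders go into the test, since swapping them can kill the signal. Stem and linker edits can wait. Longer protein linkers might add a little brightness, but I would not expect them to change the winner. If the group later switches reporter fusions, we will rescreen the adjacent lengths.

My readout will be fold change over reporter without tagged RNA, with low-affinity SmBiT. I want single-hairpin and binding-defective negatives, plus a flexible tag as a yardstick. Finally, I will titrate and match RNA inputs. Excess transcript strands the two halves on different molecules, which would badly confuse a decay measurement.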